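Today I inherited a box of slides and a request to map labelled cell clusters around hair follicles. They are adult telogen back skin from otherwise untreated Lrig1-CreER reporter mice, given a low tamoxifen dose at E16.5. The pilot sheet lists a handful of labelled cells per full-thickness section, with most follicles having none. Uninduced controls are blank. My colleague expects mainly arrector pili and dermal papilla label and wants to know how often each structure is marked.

Is that expectation too narrow? It would be after efficient induction, when this driver also labels papillary dermis, numerous sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. In that case I would have to plan for a whole extra layer of signal.

The low dose would not settle this alone, but the pilot does. A handful of cells per section, with most follicles empty, is sparse induction. Mainly arrector pili and dermal papilla is the right prediction, and ordinary scoring will do.

My steps are these.

1. I will code the slides and select sections far enough apart that I do not score the same follicle twice.
2. I will locate each dermal papilla and arrector pili by morphology before viewing the reporter. Structures missing from the plane of section will stay out of the denominator.
3. I will mark each structure as labelled or unlabelled and note how many reporter-positive cells each cluster contains. Any labelled cell elsewhere gets recorded by location, as usual, with sheath cells kept distinct from papilla cells.
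4. For each mouse, I will divide labelled papillae by all papillae examined, then do the same for arrector pili. If my colleague wants a fibroblast labelling fraction too, that is reporter-positive PDGFRα+ cells over all PDGFRα+ cells in the compartment.
5. I will summarise across mice and show the raw counts alongside the fractions. With so few positive structures, examining plenty of follicles per animal will do most for precision.

The blank controls already address leakiness, and the samples share a hair cycle stage. Nobody is claiming migration or a boundary between lineages, so this job needs no second driver or new cohort. I will state in the legend that induction was sparse and start counting this afternoon.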